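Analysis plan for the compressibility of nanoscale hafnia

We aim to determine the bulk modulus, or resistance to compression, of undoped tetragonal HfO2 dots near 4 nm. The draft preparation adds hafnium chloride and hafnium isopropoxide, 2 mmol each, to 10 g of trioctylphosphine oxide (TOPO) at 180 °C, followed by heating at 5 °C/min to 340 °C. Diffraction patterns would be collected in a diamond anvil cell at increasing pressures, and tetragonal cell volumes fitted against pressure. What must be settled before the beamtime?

Each cell volume comes from peak positions interpreted through an assumed structure, and the structure actually present is set during synthesis. In TOPO, the drafted ramp makes monoclinic rods from these reagents. Fitting their broad peaks with a tetragonal cell would give a meaningless modulus.

We will instead add the glovebox-mixed powders to degassed TOPO already at 340 °C, which makes dots around 4 nm wide. Addition will take place with vigorous stirring under an argon counterflow, behind a hood shield because the vapors are flammable and corrosive. We will initially hold for two hours, sampling along the way, then cool to about 80 °C, wash with acetone and centrifuge.

Ambient powder X-ray diffraction will establish the starting phase. It indicates tetragonal for such dots, but a cubic assignment is hard to eliminate, so we will also try pair distribution analysis. Microscopy will supply shape only, at low dose, because high-resolution exposure can make dots monoclinic. We will load a batch without monoclinic peaks and fit its volumes against pressure using the supported structure.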